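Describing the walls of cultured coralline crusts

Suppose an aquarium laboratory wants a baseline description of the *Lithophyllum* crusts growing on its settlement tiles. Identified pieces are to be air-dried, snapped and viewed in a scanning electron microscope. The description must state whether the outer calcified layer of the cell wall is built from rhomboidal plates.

Tissues of one alga can display different crystallite shapes. In air-dried fractures of free-living Mediterranean *L. racemus* and *L. pseudoracemus*, the basal hypothallus has packed, regular rhomboids, while the overlying perithallus and often the surface epithallus have irregular forms. A description drawn from one indistinct tissue may thus omit plates present elsewhere.

For the tile crusts, begin with epithallial and meristem walls, and accept well-defined rhomboids. Failing that, try the hypothallus before reporting absence, especially prostrate cells above old reproductive chambers. Inspect the broad faces of the outer crystallites, which lie parallel to the membrane.

Is this certain to work? No. Clearly seen plates can be relied on as present, but turning to the hypothallus is only worth a try. The tissue pattern isn't established for attached crusts, and results differ among laboratories. To learn what your crusts do, take a few and photograph walls between filaments in all three tissues, using a single fracture and magnification for each. Score coded images, compare how often each tissue yields clear rhomboids, and write the baseline tissue by tissue.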